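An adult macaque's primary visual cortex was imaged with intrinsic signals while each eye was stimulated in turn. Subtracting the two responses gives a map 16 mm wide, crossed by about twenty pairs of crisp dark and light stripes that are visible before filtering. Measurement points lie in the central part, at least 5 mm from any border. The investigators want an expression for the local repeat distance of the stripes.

Alternating eye preference gives a signal locally resembling A cos(2πx/Λ), with x running across the stripes. A scale-normalized Morlet wavelet responds most when aligned with them at wavelength λ ≈ Λ. Hence the local spacing is the λ that maximizes response magnitude over orientations.

On a broad plateau without clear repeats, the mask's edge can set that maximum, and a uniform-map control is needed. Here about twenty cycles are visible unfiltered and the measurement points are far from the borders, so the stripes set it. Fit as usual and average the local wavelengths.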